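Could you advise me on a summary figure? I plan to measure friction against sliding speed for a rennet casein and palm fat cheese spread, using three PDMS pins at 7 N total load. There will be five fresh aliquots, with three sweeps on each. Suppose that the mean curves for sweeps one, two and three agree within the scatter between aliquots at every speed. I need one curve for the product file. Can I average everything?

Yes, you can. Averaging misleads when the curve shifts from sweep to sweep, as it does in many model cheese spreads on PDMS, whose boundary friction peak becomes lower and narrower after the first pass. The first sweep then has to be kept apart to describe the intact spread. Your three mean curves agree within replicate scatter, so pooling hides nothing. Average the three sweeps within each aliquot, then plot the mean and standard deviation of those five curves. Note the agreement in the caption, and put that single curve in the product file.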